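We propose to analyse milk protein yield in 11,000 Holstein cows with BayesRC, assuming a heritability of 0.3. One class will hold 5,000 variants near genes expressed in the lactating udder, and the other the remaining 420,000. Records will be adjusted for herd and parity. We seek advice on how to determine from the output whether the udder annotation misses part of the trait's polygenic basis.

Reviewer's comment: This aim asks a model to divide many faint signals between a small group of predictors and a huge group correlated with it. A faint signal is explained almost equally well by its source or by a correlated substitute, so the larger group can collect credit simply by offering more candidates.

Here the remainder outnumbers the udder class 84 to one, and linkage disequilibrium in Holsteins extends over long distances. Any such leakage will make the annotation look less enriched and less complete than it is, and you could report missing biology where none exists.

Its extent is hard to foresee. With 4,000 causal variants, all annotated, BayesRC can put a couple of hundred effects outside, or two to three thousand, mostly tiny. These sizes rest on cattle simulations, which differ for unknown reasons. Thousands of small outside effects could therefore be leakage, real signal or both.

Please add a calibration. Simulate phenotypes on your own cows' genotypes, keeping the heritability, sample size and classes unchanged. Put every causal variant in the udder class first, then move increasing fractions outside, refitting replicates each time. Compare mean counts by class and variance component with the real analysis, and report every scenario that matches. If the all-inside scenario is among them, state that the counts establish neither an outside contribution nor complete capture.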